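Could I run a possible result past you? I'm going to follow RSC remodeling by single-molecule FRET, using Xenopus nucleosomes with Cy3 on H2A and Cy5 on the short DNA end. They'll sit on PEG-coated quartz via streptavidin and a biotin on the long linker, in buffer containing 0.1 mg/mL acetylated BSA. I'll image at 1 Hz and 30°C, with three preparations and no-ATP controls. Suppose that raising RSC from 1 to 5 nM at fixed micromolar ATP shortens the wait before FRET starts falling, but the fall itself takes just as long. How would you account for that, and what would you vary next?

I'd split each trace into a wait, which includes RSC finding and engaging the nucleosome, and a fall, which reports DNA moving relative to the octamer. Only the first should depend on free enzyme concentration if one bound RSC does the work.

I do wonder whether tethering could hinder such a large enzyme or drag on the DNA. But the attachment is through the long linker, which holds the core away from a passivated surface, and a single tether leaves the nucleosome free to swivel. To create this pattern artificially, the surface would have to impose a slow step that sets the duration of the whole fall. Modestly reduced access is more plausible, and that would lengthen waits at both concentrations without changing my interpretation.

I also ask whether the falls could look equal because 1 Hz is too slow to resolve them. That would matter if they lasted only a frame or two. At limiting micromolar ATP, I'd expect them to span several frames or more, which the traces will show directly. Gradual declines would also be distinct from single-step bleaching, and the no-ATP controls provide that baseline.

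My reading is therefore that more RSC speeds binding, while the bound enzyme moves DNA at a rate set by its ATPase cycle. The unchanged fall fits one engagement carrying the nucleosome through the FRET-sensitive range, without repeated recruitment from solution. The wait needn't shorten fully fivefold, because it may include steps after binding.

I'd vary ATP next at fixed RSC, expecting the fall to lengthen as ATP drops, and the wait to lengthen too if initiation needs ATP. I'd then extend the RSC titration and plot mean wait against inverse concentration, with the slope reflecting productive binding and the intercept the subsequent delay. Finally, I'd prebind RSC, wash out free enzyme and add ATP. Falls of the same duration would support remodeling within a single binding event.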